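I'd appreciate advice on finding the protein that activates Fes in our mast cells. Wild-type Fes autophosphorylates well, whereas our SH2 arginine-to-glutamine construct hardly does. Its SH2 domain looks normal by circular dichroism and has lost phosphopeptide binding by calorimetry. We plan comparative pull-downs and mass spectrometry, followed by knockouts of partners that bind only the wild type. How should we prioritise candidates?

A quick ranking would label binding partners as activators before you know that an activating ligand exists. The glutamine might disturb the SH2 surface that directly stimulates the kinase, which circular dichroism cannot rule out.

Settle that first. Ask your NMR facility for assigned ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled domains, unliganded and under matching sample conditions. Convert the peak displacements to √[ΔδH² + (0.14 × ΔδN)²]. On active Fes, colour every residue that disappears or exceeds the low-shift background by around two standard deviations.

Should the colour stay within the pocket, proceed, favouring tyrosine-phosphorylated partners that bind directly. Should it spread to the kinase contact, your pull-downs can still identify binders, but the inactive mutant no longer establishes a need for one. Seek a nonbinding substitution with unperturbed interface signals and repeat the activity blot before making knockouts.

I would not assume either outcome, as the precedent is slim and charge removal can move signals without loosening a contact. Give highest priority to candidates whose phosphopeptides stimulate purified wild-type enzyme.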